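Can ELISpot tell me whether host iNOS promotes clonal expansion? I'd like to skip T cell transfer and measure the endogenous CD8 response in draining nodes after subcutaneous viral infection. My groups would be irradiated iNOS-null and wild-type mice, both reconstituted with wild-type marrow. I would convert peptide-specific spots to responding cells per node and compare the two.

Responders per node depend on recruitment too, whichever assay counts them. With transferred OT-I cells, iNOS-null hosts like yours fail to trap lymphocytes and have sharply reduced day 4 specific counts, although intact knockouts have around double the wild-type number. Your endogenous response may or may not behave likewise.

Give each chimera group its own uninfected controls and compare the fold rise in total cells from the same nodes. Assay intact mice of both genotypes as well. Call the difference expansion only when swelling is comparable and chimeras and intact knockouts shift in the same direction.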